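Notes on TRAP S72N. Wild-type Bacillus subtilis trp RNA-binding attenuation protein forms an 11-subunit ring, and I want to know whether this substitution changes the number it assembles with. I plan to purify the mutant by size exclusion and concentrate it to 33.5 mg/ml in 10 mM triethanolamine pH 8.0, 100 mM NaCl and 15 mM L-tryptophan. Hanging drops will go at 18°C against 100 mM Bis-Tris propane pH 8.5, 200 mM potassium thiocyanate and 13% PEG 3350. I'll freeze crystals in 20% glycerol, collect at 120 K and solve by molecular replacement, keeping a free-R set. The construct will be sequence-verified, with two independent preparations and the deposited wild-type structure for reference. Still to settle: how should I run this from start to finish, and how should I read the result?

I picture a subunit assembling into a ring in the expression host, being diluted on the column, then being concentrated to roughly 4 mM subunits. At 15 mM, tryptophan comfortably fills the sites between subunits and stabilises the ring. The protein then waits for days in mild alkali, PEG and up to about 200 mM thiocyanate, far below usual denaturing concentrations. Its brief time in glycerol and the cooling offer no realistic chance to gain a subunit inside a lattice.

Could those days in the drop create or select a rare ring? Changing size means opening extensive, ligand-stabilised interfaces, so wholesale conversion seems unlikely. Selection from an existing mixture is more plausible, and size exclusion would barely separate rings differing by 9% in mass. To mislead me, however, a minority would have to crystallise in place of the majority. That is possible, but nothing here particularly suggests it. It mainly limits what I can say about solution proportions.

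I could also impose the answer myself by searching with the intact wild-type ring. A wrong ring size should refine badly, and using a smaller search model avoids the assumption altogether.

I'd go ahead as planned, pooling the whole ring peak and keeping tryptophan in the cryoprotectant. I'd inspect the self-rotation function for repeats near 32.7° for eleven subunits or 30° for twelve, then search with a monomer or a few adjacent subunits, trimming the C-terminus. I'd count the complete ring after applying crystal symmetry, since the asymmetric unit may hold only part of it, and check omit density and free R, rebuilding around residue 72 where it is ordered. A well-resolved twelve-membered ring from both preparations would mean S72N changes the assembly, while eleven would mean no change was detected under these conditions. Native mass spectrometry beside wild type would be the addition if I wanted to claim which size predominates in solution.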